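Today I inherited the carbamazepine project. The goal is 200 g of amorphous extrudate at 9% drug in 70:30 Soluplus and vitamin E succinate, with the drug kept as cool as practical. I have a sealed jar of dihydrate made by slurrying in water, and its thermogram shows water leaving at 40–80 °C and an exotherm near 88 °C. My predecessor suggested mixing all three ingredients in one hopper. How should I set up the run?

That exotherm suggests the dehydrated drug is briefly disordered. With one hopper, it could recrystallize before the Soluplus flows, leaving me no better off than with anhydrous drug. So the melt must be ready first. I'll melt both excipients upstream at 140 °C, then hold the drug port through to the die near 60 °C, probing the actual melt. A second feeder will deliver fully hydrated drug directly ahead of a 90° kneading block, so that it disperses as it dehydrates. I'll judge the product against an identical anhydrous run under polarized light.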